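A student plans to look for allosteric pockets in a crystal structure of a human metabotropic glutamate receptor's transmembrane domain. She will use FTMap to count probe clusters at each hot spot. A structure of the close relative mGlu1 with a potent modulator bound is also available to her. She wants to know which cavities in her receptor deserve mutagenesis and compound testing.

**Question 1. Should she require 16 clusters at a pocket's main hot spot?**

No. That threshold was established for soluble proteins. A sizeable minority of real GPCR allosteric pockets fall below it, including intrahelical sites in mGlu1 and mGlu5. A main hot spot of roughly ten clusters can belong to a genuine site. Reaching 16 is still a reason to pursue a candidate, but missing it is not enough to drop one.

**Question 2. How should she build her shortlist?**

She should compare pockets within the structure, because known interior sites usually rank in the top three. First, she runs FTMap and FTSite on the seven-helix domain. Second, she keeps pockets that contain FTMap hot spot 0, 1 or 2, or match a top-three FTSite site. One program is enough. Third, in every pocket, she sums hot spots whose centers are under 5 Å apart, reranks, and adds those reaching the top three. Summing helps at some known sites, but its value for new ones is not established. Fourth, she sets aside lipid sites, which can rank first. She would also exclude the orthosteric site, but here it lies outside the mapped domain. Whether this procedure yields more false positives than the cutoff has not been measured.

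**Question 3. What can the mGlu1 structure tell her, and what should she then do?**

She can delete its modulator and map it alongside a druggable soluble protein. If the soluble control misses 16, she should review her setup. If only the mGlu1 pocket misses, the cutoff is unsafe, although the check reveals no cause. If both pass, the cutoff is not validated, since the same pocket can fail in another structure.

Should both programs leave the known pocket outside the top three, as can happen with the deep mGlu5 site, she should add another method. In every case, she should shortlist by rank and test the interior candidates experimentally.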